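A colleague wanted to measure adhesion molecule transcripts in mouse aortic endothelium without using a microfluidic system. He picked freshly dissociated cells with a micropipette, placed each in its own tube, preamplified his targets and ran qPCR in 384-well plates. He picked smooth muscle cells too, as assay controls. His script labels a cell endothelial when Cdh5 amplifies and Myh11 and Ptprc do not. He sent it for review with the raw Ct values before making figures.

Targeted preamplification makes even trace transcripts detectable, whether it happens in a tube or on a chip. Fresh aortic endothelial cells can all contain a little Myh11, so this script risks rejecting every correctly picked cell.

The Myh11 line needs checking against the controls he already has. He should display their Ct values beside those of his Cdh5-positive picks. If almost all picks amplify much later than muscle, he can begin with a threshold halfway between the group medians, so long as it falls in an empty interval. Picks with later or no Myh11 amplification pass, those at muscle strength fail, and any overlap is ambiguous. The Ptprc line can stay.

He also needs separate confirmation from both lineages, adding assays if necessary. Passing cells should generally show Adgrf5 and Adgrl4 and little or no Lgr6 or Mrgprf. High levels of both pairs suggest that he picked two cells.

Because this background is not widely documented, his own distributions must justify the change. His adhesion molecule conclusions should also survive moving the threshold a cycle or two.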